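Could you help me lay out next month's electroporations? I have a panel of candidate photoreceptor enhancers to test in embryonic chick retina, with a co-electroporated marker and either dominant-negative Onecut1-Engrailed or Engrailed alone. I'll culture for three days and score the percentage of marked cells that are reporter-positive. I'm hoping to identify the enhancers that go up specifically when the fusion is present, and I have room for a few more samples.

Fill those spare slots with two or three enhancers from different unrelated cell types, each paired with both effectors. Expect this fusion to raise several reporters around 2- to 4-fold. Even the bipolar-cell Chx10 enhancer responds that way, so significance alone won't establish specificity, and an enhancerless control is too silent to reveal the problem. Keep the backbone identical, and choose references that are countable on day three. Work out each reporter's fold change as its mean percentage with fusion over its mean with Engrailed alone. Whenever the references go up as far as a candidate, leave it off your list of specific responders.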